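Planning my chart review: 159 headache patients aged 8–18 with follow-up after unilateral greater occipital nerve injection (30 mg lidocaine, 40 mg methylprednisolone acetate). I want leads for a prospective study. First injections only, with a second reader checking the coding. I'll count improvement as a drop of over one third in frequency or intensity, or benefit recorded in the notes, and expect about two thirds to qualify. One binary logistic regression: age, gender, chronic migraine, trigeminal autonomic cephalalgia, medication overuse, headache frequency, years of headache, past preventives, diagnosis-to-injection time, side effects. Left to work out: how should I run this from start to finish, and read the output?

Let's count our information first. We expect about 106 responders and 53 non-responders, giving roughly five of the rarer outcome per predictor. That is thin for a prediction tool but usable for finding leads, provided we accept wide intervals.

Could correlated predictors spoil it? Age, years of headache and time to injection will overlap, as will chronic migraine, frequency and overuse. Correlation mainly costs precision: even a correlation of 0.7 between two predictors widens their standard errors only about 1.4-fold. We would need near-duplication to make the model unusable, and nothing here implies that.

Next, are we comparing like with like? Everyone was injected, so placebo response, natural fluctuation and generous note-writing all count towards improvement. They may not cancel between groups, since patients seen at their worst have more room to improve. This limits us to predictors of recorded improvement, which still suits our purpose.

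So we fix the follow-up window and coding rules first, keep one row per patient, resolve reader disagreements, and report missing data and those without follow-up. We tabulate each predictor against outcome, keep continuous variables continuous, and check variance inflation factors, looking closer above about five. Then we fit the planned model once, without stepwise selection, using Firth's method if a small group such as trigeminal autonomic cephalalgia nearly all responds. As sensitivity checks, we use only the numerical definition of improvement, and separately omit side effects, which arise after injection and cannot guide patient selection.

We report all ten adjusted odds ratios with 95% intervals. A value above one means higher odds of improvement with the other predictors held fixed, and will look larger than the corresponding risk ratio. Sizeable, stable associations become our prospective hypotheses, while wide intervals spanning one remain inconclusive. On those terms, the plan can go ahead.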